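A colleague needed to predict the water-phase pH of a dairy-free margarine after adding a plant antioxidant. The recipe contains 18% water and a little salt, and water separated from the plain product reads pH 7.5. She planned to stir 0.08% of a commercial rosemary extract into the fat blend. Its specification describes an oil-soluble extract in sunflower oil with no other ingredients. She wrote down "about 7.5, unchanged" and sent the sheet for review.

Her prediction is sound. The question for a reviewer is whether anything in the whole preparation can deliver appreciable acid to the water. That can happen with commercial water-soluble extracts, such as green tea powders, where the declared active compound is a small share of the product and the remainder may include food acid added for stability. In weakly buffered water, an estimate based on the active compound can then be two or more pH units too high.

This product is an oil-soluble extract carried only in sunflower oil. Its antioxidants stay mainly in the fat, and its ingredient list leaves no place for a water-soluble acidulant. The bicarbonate in the process water should therefore go on setting the pH, just as it does in the plain margarine.

She should keep 7.5 as the expected value and make the batch as planned. The ordinary finished-product check is enough: melt a sample at 80 °C, draw off the separated water, cool it to room temperature and read the pH. The sheet is approved as written.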